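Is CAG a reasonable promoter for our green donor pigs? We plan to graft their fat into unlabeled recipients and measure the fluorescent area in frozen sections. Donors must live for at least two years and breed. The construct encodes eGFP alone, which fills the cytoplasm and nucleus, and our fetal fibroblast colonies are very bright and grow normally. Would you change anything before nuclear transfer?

Most people would take a well-characterized CAG-eGFP colony straight to cloning, and that is the right choice here.

The time to worry about this promoter in pigs is when it drives H2B-eGFP. Animals expressing that histone fusion strongly can seem fine as newborns and then suffer neurodegeneration at three to five months, probably because they make too much of it. For chromatin labeling, one would use a dimmer, heterozygous IRES knock-in in the ACTB 3′ untranslated region.

Your construct encodes eGFP alone. It supplies no extra histone, and pigs have tolerated free GFP driven by CAG. You have no reason to redesign it, and a bright label that fills the cell suits a measurement of graft area.

Confirm that the cassette is intact, check the karyotype, and choose a colony with stable, uniform expression. Give founders routine veterinary care and verify transmission to their offspring. Check fluorescence in donor fat before grafting, and stay with frozen sections, because paraffin processing would mean using an anti-GFP antibody.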